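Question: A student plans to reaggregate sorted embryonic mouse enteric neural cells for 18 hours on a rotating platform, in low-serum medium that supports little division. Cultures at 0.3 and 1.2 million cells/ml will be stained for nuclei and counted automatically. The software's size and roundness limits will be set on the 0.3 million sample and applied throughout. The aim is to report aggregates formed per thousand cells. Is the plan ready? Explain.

Model answer: A size filter calibrated at one concentration is being trusted at another. When clusters grow from a common pool and fuse poorly, raising the concentration can shrink them, probably because more begin at once and exhaust the pool.

If mouse cells do this, real aggregates in the dense culture will fall below the software's lower limit. The student would undercount them and might conclude that crowding inhibits aggregation, while the accepted objects would look reassuringly normal in size.

The plan needs a pilot, because even self-limiting aggregates have no guaranteed diameter. Quail enteric aggregates are similar from about 0.17 to 0.5 million cells/ml but smaller at higher densities, so their number per thousand cells should rise. In mouse this is only a possibility. The student should image both densities at 20× phase contrast, measure at least 50 aggregates from each without the filter, and repeat with independent preparations. The limits should then be fixed to admit the dense culture's small aggregates, with whole samples tiled and rejected small or loose clusters tallied separately.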